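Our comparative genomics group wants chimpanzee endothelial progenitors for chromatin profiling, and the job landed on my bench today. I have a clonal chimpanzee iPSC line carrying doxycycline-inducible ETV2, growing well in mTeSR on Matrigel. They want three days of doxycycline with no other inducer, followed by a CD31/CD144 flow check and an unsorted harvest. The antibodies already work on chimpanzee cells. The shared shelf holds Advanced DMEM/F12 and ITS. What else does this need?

It needs a bottle of plain DMEM/F12. Unconverted cells would contaminate a bulk profile, and in human cells driven by ETV2 alone, Advanced DMEM/F12 leaves roughly two-thirds without both markers. Plain medium can bring that below one in twenty. Insulin lowers purity, and both items on the shelf contain it.

Cell numbers will drop, so I must start dense. I will seed 2 million single cells per Matrigel-coated well of a six-well plate in mTeSR with 10 µM Y-27632. After 24 hours, if they are nearly confluent, I will rinse and switch to plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. I will feed daily and collect with Accutase at 72 hours.

My expectations come from very few human lines, and I cannot assume they hold in chimpanzee. I will first try 1, 2 and 3 million cells per well in three independent runs. Purity and yield (viable harvest × double-positive fraction ÷ cells seeded) will tell me which density to use and how many wells to plate.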